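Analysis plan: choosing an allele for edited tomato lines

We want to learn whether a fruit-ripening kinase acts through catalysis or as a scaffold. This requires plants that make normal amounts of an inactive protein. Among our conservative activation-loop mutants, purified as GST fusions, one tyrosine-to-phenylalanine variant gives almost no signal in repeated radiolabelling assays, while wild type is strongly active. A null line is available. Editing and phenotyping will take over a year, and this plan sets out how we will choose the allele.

The scaffold test works only if the chosen protein is inactive in the plant. A mutant can be nearly silent with GST and active with MBP, even when wild type works with both. If ours retains activity without GST, normal ripening could be misread as proof that catalysis is unnecessary. More GST replicates cannot address this, so changing the tag takes priority over screening further substitutions.

1. We will purify wild type, the candidate and a catalytic-site dead control in parallel with GST and with MBP, making independent preparations of each.
2. We will cleave a share of every preparation and remove the tag. Products from the two fusions will be analysed separately, because folding or phosphorylation acquired during expression may persist.
3. We will measure autophosphorylation and substrate phosphorylation together, using equal molar kinase concentrations and linear reaction times.
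4. For each format and readout, relative activity will be (candidate rate − dead rate) / (wild-type rate − dead rate). Differences among formats will be judged against variation among preparations.
5. The candidate will advance only if that value stays near zero throughout. Consistently retained activity will exclude it. If formats disagree, we will record a construct-dependent effect, examine aggregation, stability and loop phosphorylation, and consider the catalytic-site allele instead.
6. Before editing, we will express the chosen allele from its native promoter in the null line beside a wild-type rescue, and confirm comparable protein levels. Failed rescue alone will not establish a catalytic defect, since the residue could have a regulatory role.

Evidence for tag-dependent verdicts is limited, their cause is unsettled, and tag removal is a precaution of unproven value. We will therefore rely on agreement across formats and will not appoint any one of them as the true result.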